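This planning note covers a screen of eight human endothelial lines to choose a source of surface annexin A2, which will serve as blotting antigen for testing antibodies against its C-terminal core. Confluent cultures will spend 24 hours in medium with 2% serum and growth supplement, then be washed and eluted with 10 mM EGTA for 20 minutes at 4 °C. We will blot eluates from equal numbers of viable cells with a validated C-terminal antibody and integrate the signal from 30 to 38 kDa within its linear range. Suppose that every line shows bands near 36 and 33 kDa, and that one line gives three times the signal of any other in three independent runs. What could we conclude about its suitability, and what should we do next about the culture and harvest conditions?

What matters is whether the eluate supplies enough annexin A2 with its C-terminal core intact.

The 33 kDa band suggests proteolysis, which might seem to call for serum-free medium or protease inhibitors. However, the apparent loss is 36 − 33 = 3 kDa, or about 3,000/110 ≈ 27 residues, comparable to the protease-sensitive N-terminal tail of roughly 30. The core is comparatively resistant, and both bands bind the validated C-terminal antibody. The cleavage site remains an inference, but both forms very probably carry the required antigen, and both fall within the integration window. Preventing cleavage would mostly move signal from one useful band to the other.

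The threefold lead is unlikely to reflect cell number, detector saturation or chance, given equal viable counts, linear detection and three independent runs. Serum and supplement are common to all lines and washed away before elution, making them an unlikely source of so large a difference.

Leakage from damaged cells could contribute, since annexin A2 is abundant inside cells and viable counts do not exclude it. That would undermine a claim about surface density. However, intracellular annexin A2 has the same core sequence and would serve equally well on a denaturing blot, so resolving its origin would not change this choice.

The leading line is therefore a suitable source, and the best of the eight for recoverable core antigen under these conditions. Confidence in that is high, although the result does not establish that it displays the most annexin A2 on its surface. Expand that line, keep the 24 hours in 2% serum with supplement and the 20-minute cold EGTA elution unchanged, and proceed to antibody testing. Both bands should recur and be usable.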